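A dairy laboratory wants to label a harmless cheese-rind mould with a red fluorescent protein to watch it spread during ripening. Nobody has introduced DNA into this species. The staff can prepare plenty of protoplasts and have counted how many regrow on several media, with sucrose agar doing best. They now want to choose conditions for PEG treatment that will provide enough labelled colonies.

Start with N protoplasts. A fraction u survives treatment and acquires working DNA, depending on buffer sugar s and PEG concentration p. A fraction r then regrows on medium m. Expected transformants are approximately T = N × u(s, p) × r(m).

A regrowth assay estimates r and contains no information about u. Its favourite sugar can therefore leave T near zero, as can habitual sorbitol. Fixing N, DNA and plating medium makes T proportional to u, so transformant counts are the right way to rank buffers.

Because a poor p can hide a good s, vary them together. Prepare Tris-calcium buffers with mannitol, sorbitol or sucrose at 200 g/L, make 20%, 40% and 60% PEG4000 in each, and transform three aliquots per pairing. Add 1.10 M sucrose to match the others' molarity, and adopt the highest-yielding pair.

Keep mannitol even though it needs warming and barely stays dissolved. With 40% PEG, it can raise Ilyonectria yields by more than an order of magnitude. That preference is thinly documented, so this mould's own counts must decide.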